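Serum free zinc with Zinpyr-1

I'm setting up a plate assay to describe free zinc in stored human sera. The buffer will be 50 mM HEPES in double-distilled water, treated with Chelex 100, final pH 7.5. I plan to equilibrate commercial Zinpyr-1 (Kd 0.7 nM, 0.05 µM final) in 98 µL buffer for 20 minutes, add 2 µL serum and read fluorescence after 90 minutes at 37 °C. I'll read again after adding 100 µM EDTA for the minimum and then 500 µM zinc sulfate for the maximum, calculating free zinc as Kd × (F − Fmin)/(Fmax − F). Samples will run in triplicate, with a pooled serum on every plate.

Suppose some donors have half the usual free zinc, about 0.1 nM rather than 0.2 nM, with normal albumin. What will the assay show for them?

During its first 20 minutes, a Zinpyr-1 molecule meets only buffer and will pick up any stray zinc. With just 50 nM probe, even a few nanomolar could give a noticeable signal. That looks worrying, because your two kinds of donor should load only about 11 and 6 nM of probe.

Once serum arrives, however, the probe is surrounded by roughly 12 µM albumin carrying roughly 200 nM exchangeable zinc. Over 90 minutes at 37 °C, zinc should redistribute between them, so the probe does not keep what it caught earlier. Contaminating zinc joins the much larger albumin-buffered pool. If the low donors contribute about 100 nM against the usual 200 nM, an extra 10 nM would move their ratio only from 0.50 to about 0.52. Contamination would need to approach 100 nM to compress it to two thirds, which is unlikely with Chelex-treated buffer and clean plasticware. A fluorescent serum-free blank would therefore overstate the error, and you should not subtract it.

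The other concern is that dilution and the probe itself might disturb the zinc being measured. Fiftyfold dilution lowers zinc-loaded and empty albumin together, largely preserving the ratio that sets free zinc. The probe then withdraws only about 5% of the exchangeable pool, similarly in both groups. It is therefore still reporting essentially the serum's own equilibrium when you read it. Afterwards, EDTA is in ample excess to strip it, and 500 µM zinc exceeds both EDTA and albumin enough to fill it.

These donors should read at about half the usual value, near 0.1 nM against 0.2 nM. Their fluorescence will lie about 12.5% of the way from Fmin to Fmax, compared with about 22% for typical sera. The absolute values depend on the assumed Kd, but the twofold difference should come through with the assay as planned.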